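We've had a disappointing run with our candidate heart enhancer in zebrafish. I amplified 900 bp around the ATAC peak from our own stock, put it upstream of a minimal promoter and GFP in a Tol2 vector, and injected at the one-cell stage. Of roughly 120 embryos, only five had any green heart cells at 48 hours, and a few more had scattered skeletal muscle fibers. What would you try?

I'd first check that Tol2 is working, because so little expression anywhere could simply mean poor integration. Scattered muscle fibers are common background, and five hearts could be either background or weak activity.

Inject a known heart driver, such as myl7, in the same backbone, alongside your construct and the empty vector. Use about 1 nl containing 25 pg each of clean plasmid and fresh transposase mRNA, checked on a gel, and aim into the cell. If the positive control doesn't label hearts in a large share of embryos, remake the mRNA and recalibrate the drop. A red lens marker in the vector helps you score only successfully injected fish.

If the control works, your enhancer may be weak or active at another time. Look from 24 hours to five days, particularly at the stage your ATAC data came from. Anti-GFP staining can reveal faint cells. Sequence the insert too, since stocks are polymorphic and PCR adds errors.

Next I'd try a 2 to 3 kb fragment including neighboring peaks or conserved sequence, and the gene's own promoter, in case the enhancer needs that context.

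Meanwhile, raise the five positives if you still have them, plus a few dozen siblings. Weak enhancers are often much clearer in F1s, and matching heart expression from two or three independent founders would be convincing.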